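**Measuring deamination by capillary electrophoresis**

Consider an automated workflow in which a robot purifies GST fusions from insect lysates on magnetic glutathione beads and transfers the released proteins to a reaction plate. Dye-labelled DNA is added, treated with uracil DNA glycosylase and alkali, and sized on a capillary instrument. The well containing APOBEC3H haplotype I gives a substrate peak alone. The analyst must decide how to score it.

Score the well as unresolved. Elution can abolish this fusion's detectable activity, whichever instrument reads the products. Program the robot to stop after washing, and add DNA directly to the freshly loaded beads in reaction buffer. Avoid holding the plate, since bound enzyme deteriorates even at 4°C. Incubate with mixing, remove the beads magnetically, and process the liquid as before. Divide the product peak area by the combined product and substrate areas, using E56A catalytic mutant beads as the negative control. Evidence for the loss is limited, so check it against eluate containing equal protein.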